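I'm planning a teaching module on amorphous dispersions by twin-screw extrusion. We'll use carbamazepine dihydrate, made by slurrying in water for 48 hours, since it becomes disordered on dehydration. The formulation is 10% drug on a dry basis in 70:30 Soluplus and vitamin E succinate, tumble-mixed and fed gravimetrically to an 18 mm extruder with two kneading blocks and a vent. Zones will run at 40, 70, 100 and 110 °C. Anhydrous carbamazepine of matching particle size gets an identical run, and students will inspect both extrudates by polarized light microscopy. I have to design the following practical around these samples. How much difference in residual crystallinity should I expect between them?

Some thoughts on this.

A difference requires the disorder created by dehydration to survive until the drug can dissolve in the carrier. Loading is corrected for water and particle sizes are matched, so neither should separate the samples at the outset. The question is what happens along the barrel.

The dihydrate should begin losing water in the early zones and lose it rapidly towards 100 °C. Vitamin E succinate melts at around 76 °C and Soluplus softens in a similar range, so dehydration probably begins before intimate mixing. Amorphous carbamazepine has a glass transition near 50 °C and crystallizes readily above it. Moreover, the crystals release about 13% of their mass as water, which plasticizes the newly disordered drug and accelerates its crystallization. Much of it is therefore likely to become crystalline anhydrous carbamazepine before the polymer can stabilize it.

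That water could also help dissolution by softening the carrier, but it amounts to only about 1.5% of the blend, some leaves through the vent, and lower viscosity reduces kneading stress. Dehydration may leave finer or more porous crystals that dissolve somewhat faster. These effects could shift the result modestly, but they offer no dependable contrast.

Both runs should thus end up dissolving anhydrous crystals in essentially the same melt, well below the drug's melting point. Residual crystallinity will depend mainly on temperature, mixing and residence time. Some birefringent particles in both are plausible, although sufficient mixing at 10% loading could clear both.

Expect little or no difference that students can reliably see by polarized light microscopy. That similarity is fairly likely, while the absolute crystallinity is less predictable. Build the practical around testing why transient disorder may fail to improve a dispersion, and inspect one pilot pair at the storage age the students will encounter before writing the handout.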